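Dear student,

An agent that is stopped on its way to a target gives the same result as one that arrives and finds nothing to do.

Worm researchers meet this when feeding a missing fatty acid to animals whose development stalls without it. The free acid can fail where an equal dose of its methyl ester works, possibly because the ester crosses membranes more easily. An essential lipid then looks irrelevant.

Cell biologists meet it when separating two cell types with a porous insert to ask whether lipid passes between them without contact. The insert can miss transfer that unfiltered medium reveals, perhaps by retaining large carriers. Both experiments invite a biological explanation for what may be failed delivery. Now consider your plan.

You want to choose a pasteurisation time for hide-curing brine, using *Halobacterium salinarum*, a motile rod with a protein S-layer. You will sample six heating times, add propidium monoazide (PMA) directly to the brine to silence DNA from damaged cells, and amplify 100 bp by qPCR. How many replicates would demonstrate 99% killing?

Your dye has a journey to make too. Like the insert, the S-layer lies between agent and target, and it probably slows entry into dead cells. Their DNA will still amplify, so adequate heating will look inadequate however often you replicate. There are also two problems the analogies cannot predict: salt weakens PMA, and short targets often escape it.

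You can't simply dilute the brine, because live cells may burst. They do tolerate 2 M NaCl with 25 mM KCl and 15% sucrose. Resuspend them in that, disaggregate the S-layer with 5 mM EDTA for ten minutes, treat with 50 µM PMA, and amplify about 580 bp. Expect killed cells to shift by over ten cycles, against about six without EDTA or three with your short target. Once live controls stay near zero, choose your replicate number from the scatter in mixtures containing 90%, 99% and 99.9% killed cells.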